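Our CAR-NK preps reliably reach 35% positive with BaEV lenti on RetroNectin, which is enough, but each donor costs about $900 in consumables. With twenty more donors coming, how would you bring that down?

I would first cut vector use by trying methylcellulose-thickened medium in place of RetroNectin, and by transducing fewer cells and expanding them afterwards. Vector is probably your largest cost, but itemise one run to check, because medium, cytokines and isolation kits can rival it.

1. Thicken the medium to about 3 centipoise, counting the liquid added with cells and vector. This can raise BaEV transduction severalfold over plain medium, possibly by prolonging receptor contact. Thicker is not better, so calibrate 0.1 to 0.8% dilutions of a 3% methylcellulose stock (roughly 56 kDa) in a capillary viscometer at 37°C. Transduce for 24 hours, then wash with warm medium. Commercial enhancers add nothing on top.

2. Titrate the vector down. The saving over your process is uncertain, so on the next two donors, run both methods in small wells at full, half, quarter and eighth dose. If you are on the plateau, half may give nearly the same result even on RetroNectin. Judge by viable CAR-positive yield and killing around day nine, since early readings run high.

3. Size each prep to the assays. If you need 10 million CAR-positive cells and reliably get twentyfold expansion after transduction, about 1.5 million starting cells will do at 35%. Transduce 2 to 3 million to cover poor growers.

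4. Secure one vector lot for all twenty donors once you know the dose. Get a bulk or core facility quote, add about 20% spare, and freeze single-use aliquots. Making it yourself pays mainly if production is already established, since BaEV titres can be troublesome.

5. Isolate only what you need. NK cells are usually 5 to 15% of PBMCs, so scale the input and selection reagents accordingly and freeze the remainder as backup.

6. Trim the culture bill. Buy cytokines in bulk, add them only to the medium needed that week, and stop expanding once you have enough. Running three or four donors together also reduces waste.

7. If you keep RetroNectin, use less. Fewer cells need less coated area, and you can compare 10 µg/mL with your present concentration in the same pilot.

If the lower vector dose falls short and you do not already spin, try 1,000 × g for an hour at 32°C. Vectofusin-1 at about 10 µg/mL is worth comparing if thickening disappoints and coating proves a major expense.

Fix the protocol before the main series so that process changes do not masquerade as donor differences. Saving $300 per donor recovers $6,000, which justifies one small pilot but little redevelopment.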